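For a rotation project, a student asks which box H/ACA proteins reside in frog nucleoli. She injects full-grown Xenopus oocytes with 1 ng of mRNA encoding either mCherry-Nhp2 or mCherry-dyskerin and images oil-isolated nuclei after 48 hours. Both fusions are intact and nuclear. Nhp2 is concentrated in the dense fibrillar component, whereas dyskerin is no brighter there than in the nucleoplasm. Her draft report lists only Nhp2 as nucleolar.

Question 1. How does nucleolar fluorescence arise in these cells?

Answer. Newly translated protein has to find a place in nucleoli that were assembled earlier. The untagged molecules already living there are invisible. Brightness therefore reports how well a newcomer can join.

Question 2. Why does the Nhp2 result not justify leaving dyskerin off her list?

Answer. It confirms that injection and imaging worked, but members of one complex need not be replaced equally easily. Dyskerin belongs to an early-assembling core that probably seldom exchanges, leaving few openings however much mRNA she supplies. This explanation is plausible but lacks direct measurement.

Question 3. Which experiment should she do before submitting?

Answer. She should express the unchanged dyskerin construct in embryos, where new nucleoli keep forming and dyskerin does accumulate. She can try 100–500 pg at the one-cell stage, titrate to the lowest clearly visible dose, and image after gastrulation the next day alongside a fibrillarin control. A background-corrected ratio of nucleolus to nucleoplasm well above one would show that her oocytes missed a resident.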